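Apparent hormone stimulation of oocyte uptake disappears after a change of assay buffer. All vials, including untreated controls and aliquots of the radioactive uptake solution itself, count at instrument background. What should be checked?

Check the counting and whether tracer was actually added. The uptake solution should count strongly whatever the oocytes did, so this run says nothing about the hormone.

Count a sealed standard first. If that fails, check the counter and isotope program. Next, count tracer stock in fresh scintillation cocktail. Background there points to the stock, cocktail or energy window.

If the stock counts, spike the same amount into one of the failed uptake solution vials. Full recovery means tracer was omitted or grossly overdiluted, so remake the solution. Poor recovery means severe quenching or incompatibility with the new buffer, so look for cloudiness or layers and use less sample or a cocktail suited to salty aqueous samples.

Keep the vials, since they may be recountable, and count the solution before using more oocytes.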